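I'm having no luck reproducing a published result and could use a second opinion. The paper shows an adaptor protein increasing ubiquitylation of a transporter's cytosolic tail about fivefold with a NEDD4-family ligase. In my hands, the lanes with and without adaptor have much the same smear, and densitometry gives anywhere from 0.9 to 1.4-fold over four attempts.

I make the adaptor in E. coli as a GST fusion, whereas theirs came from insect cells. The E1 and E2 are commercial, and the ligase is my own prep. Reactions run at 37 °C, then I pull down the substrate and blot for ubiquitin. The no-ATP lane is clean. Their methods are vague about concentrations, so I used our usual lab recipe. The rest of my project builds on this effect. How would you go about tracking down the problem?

My best bet is that your lab recipe drives the reaction so hard that the ligase doesn't need the adaptor. Recruitment matters most when ligase and substrate are scarce. Try 10, 30 and 100 nM ligase with about 50 nM E1, 0.5 µM E2, 50 µM ubiquitin and 200 nM substrate, with and without 1 µM adaptor. Sample at 2, 5, 15 and 30 minutes at 25 °C.

Change the readout in the same experiment. Autoubiquitylated ligase can follow the substrate through a pull-down, and ubiquitin blots overweight long chains. Blot whole reactions for the substrate, quantify the fraction modified, and include a no-substrate control.

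If early points still match, suspect the adaptor. Cleave off the GST, which dimerizes and can obstruct binding, check for aggregation by gel filtration, and titrate it, since excess can inhibit. Test binding to both ligase and tail. Failure to bind suggests misfolding or a missing modification, which is when I'd switch to insect cells.

If it binds well, check your ligase construct. Many of these adaptors relieve autoinhibition, so a truncated or clipped ligase may already be fully active.

Meanwhile, ask the authors for their concentrations, E2, construct boundaries and an aliquot of adaptor. Comparing theirs with yours side by side is worth doing before you build further on the effect.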